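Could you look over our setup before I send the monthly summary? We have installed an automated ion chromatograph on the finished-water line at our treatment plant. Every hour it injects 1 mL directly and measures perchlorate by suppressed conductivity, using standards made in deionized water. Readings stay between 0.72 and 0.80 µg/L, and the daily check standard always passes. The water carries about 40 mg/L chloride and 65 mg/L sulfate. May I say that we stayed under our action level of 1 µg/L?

Not yet, because you may be above it. With that loop, ordinary chloride and sulfate leave a broad tail that distorts perchlorate, and readings near 1 µg/L can be 30–50% low. Your check standard lacks those salts, and hourly repeats share the same bias.

Find perchlorate-free water with similar anions and spike it at 1 and 5 µg/L. Run both at 500, 750 and 1000 µL, dividing each peak area by that of an equal deionized-water standard. Expect the worst recovery with the biggest loop and the lowest spike. Adopt a volume that gives 85–115% with enough sensitivity. If none does, treat grab samples with barium/silver/hydrogen cartridges, and validate that procedure at 1 µg/L with treated blanks and spikes.

Divide this month's readings by the low-spike recovery at 1000 µL. If it were 0.6, then 0.76 would become about 1.3 µg/L. Report that as a probable exceedance until mass spectrometry confirms it. Laboratories differ in whether they see this loss, so let your own spikes decide.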